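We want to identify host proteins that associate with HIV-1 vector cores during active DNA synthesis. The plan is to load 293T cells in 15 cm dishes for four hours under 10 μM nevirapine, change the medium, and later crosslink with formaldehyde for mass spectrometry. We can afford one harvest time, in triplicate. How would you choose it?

Your sample will be labelled "active" because an inhibitor has been withdrawn. Yet a process halted in living cells can stay halted after the medium is replaced, since neither the cells nor the machinery need be as they were before.

That happens with this very treatment, for unknown reasons. Recovery falls short even of a prediction that allows for particles decaying. An early harvest would probably collect mostly idle or decayed cores, and you would report their partners as those of working ones.

Let a qPCR pilot choose the time, and expect cDNA to stay level or creep upward for the first few hours, with no catch-up burst. Give untreated, pulsed and continuously treated dishes the same medium changes, using your intended volumes. Measure early and late products at washout, hourly, and the following day, against a single untreated reference. Include an extensively washed dish too, since improvement there would suggest carryover.

Crosslink in a window where the pulsed slope clearly exceeds the continuously treated slope and approaches the untreated culture's initial rise. If there is no such window, harvest untreated cells during their steepest rise instead.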